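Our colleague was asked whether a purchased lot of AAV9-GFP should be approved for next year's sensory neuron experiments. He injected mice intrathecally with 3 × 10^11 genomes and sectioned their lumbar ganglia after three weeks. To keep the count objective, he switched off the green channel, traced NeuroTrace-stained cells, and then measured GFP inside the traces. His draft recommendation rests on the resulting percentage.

This recommendation could underrate the lot's efficiency while approving a treatment that kills neurons. Strongly expressing cells can lose NeuroTrace signal, and neurons replaced by satellite cells never get traced.

Before signing off, lay the traces over unsaturated GFP images. Add every missed green neuron with an identifiable nucleus to both numerator and denominator. Show both percentages, since this adjustment is unvalidated and may change little. Then have a blinded reader grade adjacent hematoxylin and eosin sections for excess mononuclear cells and nodules. If lesions appear, report transduction among surviving neurons and reconsider this lot at this dose.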